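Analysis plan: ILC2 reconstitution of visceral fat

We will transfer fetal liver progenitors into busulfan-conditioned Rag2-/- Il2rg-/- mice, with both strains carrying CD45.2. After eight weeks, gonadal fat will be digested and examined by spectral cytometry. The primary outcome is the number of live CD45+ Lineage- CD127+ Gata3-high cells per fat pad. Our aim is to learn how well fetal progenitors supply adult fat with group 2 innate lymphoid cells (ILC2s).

The conventional analysis assigns every gated cell to the graft, on the assumption that these hosts have no ILCs. However, nothing in that gate identifies origin. In at least one colony, unmanipulated Rag2-/- Il2rg-/- lungs contain a small Lineage- CD127+ Gata3-high population that is negative for ST2 and CD25. Findings vary between laboratories, and we do not know whether they extend to fat or to busulfan-treated animals. We will therefore measure the host contribution directly.

1. Every cohort will include about three hosts given busulfan but no cells, harvested with the recipients. All later decisions rest on this group.
2. Their fat will be stained alongside wild-type fat for viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25. We will include fluorescence-minus-one controls and match the recipients' event totals and unmixing procedure.
3. If wild-type fat populates the Gata3-high gate and host fat leaves it empty, the primary outcome will stand. Later cohorts will still include the control.
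4. If host cells appear, we will report their number per pad and their ST2 and CD25 staining next to the recipient values.
5. Should they lack both markers, we will count Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+ cells, with boundaries set against the untransplanted hosts. This definition is serviceable for mature lung ILC2s six weeks after marrow transfer. It has not been validated in fat, so we will check it by genotyping sorted cells from the first cohort.
6. Gata3-high cells missing either marker will then be tabulated as being of undetermined origin, because the stricter definition can also reject donor cells.
7. Any change of colony, tissue or conditioning will trigger a fresh background measurement.

If host cells express ST2 or CD25, recipients barely exceed controls, or our interpretation turns on the undetermined cells, we will repeat the transfer with CD45.1 donors and make the CD45.1+ count the primary outcome.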